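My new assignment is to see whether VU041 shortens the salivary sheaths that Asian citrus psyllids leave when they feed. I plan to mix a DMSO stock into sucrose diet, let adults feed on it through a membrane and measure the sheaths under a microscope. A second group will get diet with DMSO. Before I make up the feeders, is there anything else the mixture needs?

I'll keep DMSO as the only carrier and match its concentration in the control diet. VU041 can look inactive without surfactant when it is placed on the cuticle or dried onto a leaf, and for those contact assays I would include 0.01% Tween-80. My insects will be taking it from a liquid diet, though, and the sheath shortening appears by that route without any surfactant. There is no contact delivery problem for Tween-80 to solve here. I'll fill the feeders as planned and compare sheath lengths between the two groups.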